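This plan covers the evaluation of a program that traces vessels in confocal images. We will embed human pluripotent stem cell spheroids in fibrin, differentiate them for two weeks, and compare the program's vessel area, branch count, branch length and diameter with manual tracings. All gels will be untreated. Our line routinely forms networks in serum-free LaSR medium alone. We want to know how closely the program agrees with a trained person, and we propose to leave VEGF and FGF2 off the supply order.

Grow all the gels in unsupplemented LaSR, and put the effort into careful manual tracings of the same images that the program receives.

A second medium is needed when the question is what a compound does. In a human pluripotent line that builds similar networks in fibrin with or without added VEGF and FGF2, the Notch inhibitor DAPT prevents evident vessels with the factors but only makes them thinner and shorter without. Similar controls therefore cannot justify dropping the factors from a screen. Our gels receive no test compound, however, and our line already forms networks without supplements. There is no treatment response for the medium to hide.

The work will proceed as follows.

1. Give the embedded spheroids 6 µM CHIR99021 on days 0–2, and then replace the medium completely.
2. Include 5 µg/ml aprotinin to protect the fibrin, leaving it out on days 2–4.
3. From day 2, culture in serum-free LaSR and refresh it every three days.
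4. Inspect the gels on day 6. On day 14, confirm that networks have formed, stain the endothelium and image with fixed settings.
5. Select fields by a rule written beforehand, covering both sparse and dense regions. Keep the gels used to tune the program separate from those used to evaluate it.
6. Have a person who has not seen the program's output trace each evaluation field.
7. For area, branch count, branch length and diameter, plot the difference between the two methods against their mean. Report the average difference and its spread, allowing for the fact that fields from one gel are not independent.

The report will describe the program's accuracy on untreated two-week networks. One medium supplies everything that this question requires, so we will order neither VEGF nor FGF2.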